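A reporter in a gene repair construct is there to count corrected cells. Give it its own promoter, though, and it can mark plenty of cells that lack the therapeutic protein, possibly because that promoter silences the native one.

Microbiologists miscount too, if they use a plasmid's drug resistance to estimate how many spores wear its fluorescent tag. Almost all are resistant, while many may be dark, for unknown reasons. Clearing the first hurdle gets recorded as finishing the race.

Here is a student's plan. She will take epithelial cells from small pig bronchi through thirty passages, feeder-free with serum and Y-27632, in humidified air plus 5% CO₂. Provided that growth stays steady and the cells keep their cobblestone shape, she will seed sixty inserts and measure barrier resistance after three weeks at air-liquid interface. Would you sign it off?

Ask which hurdle she is watching. Growth and shape, like the reporter and the plasmid marker, can all be satisfactory without the final achievement, which for her is a durable barrier. She expects sixty usable inserts and may get none. We know, without knowing why, that cells expanded so long in air look splendid and then almost always peel away by about day fourteen. Turning down the oxygen on the inserts won't stop it.

Have her expand at 2% oxygen from isolation, and return to air only for differentiation, keeping 10 µM Y-27632 throughout. She should follow resistance in a few passage 30 inserts for three weeks before seeding all sixty.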